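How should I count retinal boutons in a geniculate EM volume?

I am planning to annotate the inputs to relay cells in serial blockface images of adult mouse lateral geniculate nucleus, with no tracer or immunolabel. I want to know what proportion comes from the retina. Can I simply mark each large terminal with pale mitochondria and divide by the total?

Best answer: That count may include interneuron terminals. In this material, their dendritic boutons, called F2, overlap retinal boutons in volume, and some have pale mitochondria. Insisting on large size won't separate the two, and it loses many small pale boutons.

Use pallor to pick candidates, then page through every pale or ambiguous one looking for a synapse onto it. A bouton that both makes and receives synapses is F2, however retinal it looks. Accept a synapse only if you see parallel membranes and docked vesicles on the sending side in at least two adjacent sections, because retinal boutons often carry adhesion junctions. If a bouton runs out of the volume without showing an input, leave it unresolved.

Labs get different results on this, so measure the effect in your volume. Take fully contained boutons on dendrites with triads, score the retinal fraction by pallor alone, and compare it with the fraction after a colleague independently reclassifies those receiving synapses. For your final proportion, drop the receivers from the numerator and describe what remains as putatively retinal.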